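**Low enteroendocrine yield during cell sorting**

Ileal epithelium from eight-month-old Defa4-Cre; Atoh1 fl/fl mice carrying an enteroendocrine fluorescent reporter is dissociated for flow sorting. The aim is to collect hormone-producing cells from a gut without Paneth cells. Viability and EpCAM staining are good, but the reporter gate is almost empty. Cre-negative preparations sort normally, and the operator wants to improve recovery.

**Likely cause:** The cells may be missing before dissociation. Enteroendocrine and goblet cells need Atoh1, and older mice of this cross lose them from the small intestine despite the nominally Paneth-specific driver. Longer digestion or wider gates cannot recover absent cells.

**Checks:**

1. Run colon from the same mouse. It should be spared, so reporter-positive cells there argue against reporter or instrument failure.
2. Section undigested ileum and stain for chromogranin A, MUC2, and lysozyme. Depletion of all three per crypt-villus unit, relative to age-matched controls, confirms broad secretory loss.
3. Score DCLK1 independently. Surviving ileal tuft cells do not exclude the diagnosis, because they can develop without Atoh1.

**Remedy:** Sort from animals aged six to ten weeks after verifying that their other secretory lineages remain. Keep validated older animals for questions contrasting small intestinal and colonic secretory function, and recheck the tissue whenever the collection age changes.

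**Caution:** Onset is poorly defined, and the limited evidence involves TNF overexpression. Sample intermediate ages in your colony before setting a cutoff, especially in uninflamed mice.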